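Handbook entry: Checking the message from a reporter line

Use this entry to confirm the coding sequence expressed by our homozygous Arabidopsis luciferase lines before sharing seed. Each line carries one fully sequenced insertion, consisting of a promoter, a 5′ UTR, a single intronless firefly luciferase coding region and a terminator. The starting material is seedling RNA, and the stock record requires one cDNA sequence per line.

Clone majorities can depend on the forward primer when duplicated first exons supply different 5′ UTRs. These lines have one sequenced copy with one leader, so a single primer pair suffices.

1. Treat the RNA with DNase and include a control without reverse transcriptase, because genomic DNA gives a product of the same size.
2. Make cDNA and amplify between the UTRs with a proofreading enzyme to limit errors.
3. Sequence about twelve clones so that isolated mistakes stand out.
4. Record the majority sequence after checking it against the insertion.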